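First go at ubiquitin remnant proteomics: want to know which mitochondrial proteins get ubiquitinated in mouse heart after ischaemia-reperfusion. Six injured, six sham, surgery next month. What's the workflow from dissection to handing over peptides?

I'd enrich diGly (K-ε-GG) peptides from whole ventricular lysate and identify mitochondrial proteins afterwards with MitoCarta. Isolating mitochondria first gives better evidence of localisation, but risks losing ubiquitin and damaged organelles.

At a fixed reperfusion time, flush with cold PBS, dissect the area at risk and matching sham region, and snap-freeze. Pulverise frozen, then sonicate cold in fresh 8 M urea, 50 mM Tris pH 8, 150 mM NaCl, protease inhibitors, 50 µM PR-619 and 1 mM chloroacetamide. Clarify, run a BCA assay and take equal protein, ideally 1 to 2 mg from roughly 30 mg of tissue.

Reduce with 5 mM DTT and alkylate with 15 mM chloroacetamide, each for 30 minutes at room temperature. Avoid iodoacetamide, which can mimic diGly, and heat, which promotes carbamylation. Dilute below 2 M urea, then digest with Lys-C (1:100, two hours) and trypsin (1:50, overnight). Acidify with TFA, spin, desalt on C18 and lyophilise, reserving 50 µg to measure protein abundance changes.

Incubate with anti-K-ε-GG beads in kit buffer for two hours at 4°C, checking that the pH is neutral first. Wash, elute in 0.15% TFA, desalt on StageTips and hand over dried.

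Agree acquisition with the facility now: label-free DIA suits this design, while TMT helps with scarce material. Practise on a spare heart, then process all twelve together in random order.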